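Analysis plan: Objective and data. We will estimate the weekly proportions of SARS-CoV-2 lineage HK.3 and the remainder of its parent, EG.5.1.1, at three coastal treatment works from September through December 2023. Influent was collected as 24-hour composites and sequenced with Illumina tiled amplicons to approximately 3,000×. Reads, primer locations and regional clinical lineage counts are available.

Lineage totals will be derived from haplotype estimates made with WEPP. Single-barcode deconvolution can confuse these relatives because circulating genomes depart from lineage roots and may share each other's mutations. Depth thresholds and bootstrap intervals do not detect that bias.

Quality-masked reads will be placed on the complete, lineage-labeled mutation-annotated tree for the period, each weighted by 1/[(1 + mismatches) × number of equally good placements]. Up to 300 selected nodes and their neighbors will supply about 5,000 candidates. Fitted proportions will minimize depth-weighted absolute error in allele frequencies. Haplotypes under 0.5% will be merged into their nearest candidate, rarest first. Neighbors within two mutations of survivors will then be added, and the cycle repeated until stable or for ten rounds at most.

Final proportions will be summed into the two exclusive groups, including aliased descendants. The groups will be pooled wherever indistinguishable haplotypes span them.

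Because validation of the method remains limited, we will test this split on simulated mixtures of real genomes and compare with clinical proportions, allowing about a week's lag.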